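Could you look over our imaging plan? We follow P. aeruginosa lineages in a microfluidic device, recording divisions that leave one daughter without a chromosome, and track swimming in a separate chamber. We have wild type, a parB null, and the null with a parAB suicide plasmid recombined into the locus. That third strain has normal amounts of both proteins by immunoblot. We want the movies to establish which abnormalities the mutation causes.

Add a strain with the native locus fully restored, and make it your deciding comparison. Your integrant may still missegregate and swim badly despite its normal blot, perhaps through subtle ParA and ParB imbalance. Better imaging cannot remove that ambiguity.

Select a second crossover, rebuilding with sacB if necessary, and confirm by PCR and sequencing that no backbone, duplication or null allele remains. Film all four strains under matching conditions, which also checks this thinly documented integrant behavior in your background. Abnormalities that vanish after restoration map to the replaced region.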